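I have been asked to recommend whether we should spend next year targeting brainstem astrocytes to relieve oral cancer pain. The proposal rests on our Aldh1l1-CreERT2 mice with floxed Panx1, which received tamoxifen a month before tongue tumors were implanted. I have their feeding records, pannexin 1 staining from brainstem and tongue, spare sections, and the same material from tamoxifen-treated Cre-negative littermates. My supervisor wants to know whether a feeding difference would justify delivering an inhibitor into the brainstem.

Most people would confirm protein loss in the brainstem and credit any feeding difference to astrocytes. I cannot make that jump, because this driver also reaches the tongue. Aldh1l1 is found in S100-positive Schwann cells of tumor-bearing tongue, and the line can lower a floxed protein in the nerves there. I should expect any Schwann cell pannexin 1 to be reduced right beside the tumor. We could spend a year treating the wrong site.

The tongue slides therefore come first. I will co-stain spare sections for Aldh1l1 and S100. Since native protein does not prove that the transgene is active, I will also ask for induced reporter mice and count the labeled fraction of SOX10-positive cells in their nerves.

Next I need to know which cells supply the signal, because axons and vessels should keep theirs. The fraction remaining is roughly 1 − f × r × (1 − 2^(−t/h)), with f the Schwann cell share, r the fraction of those cells losing both alleles, t the time since deletion and h the protein's half-life. If glia supply half and four fifths of them lose the gene, about 60% remains even after full turnover. Visible staining would not show that the nerves escaped.

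I will trace bundles by neurofilament so that dim ones stay in the sample, subtract background, and measure within the S100 area. Each mouse contributes one mean to the comparison with its Cre-negative littermates. If the groups match, I will verify brain induction and test nerve DNA for the deleted allele before calling the glia intact.

The evidence behind my expectation is staining for a single floxed protein, so it gives me no effect size. My recommendation will list astrocytes, ganglionic glia, Schwann cells and possibly liver as sources of a feeding change. Before committing the year, we need a local brainstem deletion or a second driver.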